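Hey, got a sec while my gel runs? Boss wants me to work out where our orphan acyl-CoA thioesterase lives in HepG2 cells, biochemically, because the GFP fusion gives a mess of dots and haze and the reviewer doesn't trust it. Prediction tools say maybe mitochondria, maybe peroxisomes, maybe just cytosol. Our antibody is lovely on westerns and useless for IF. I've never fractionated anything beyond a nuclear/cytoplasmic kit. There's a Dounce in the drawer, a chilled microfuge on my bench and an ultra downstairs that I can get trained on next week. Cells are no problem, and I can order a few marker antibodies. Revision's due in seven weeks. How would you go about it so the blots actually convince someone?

I'd do finely stepped differential spins now, then an iodixanol gradient. One hard spin pellets mitochondria and peroxisomes together, but smaller steps can bring mitochondria down earlier, probably because they're larger. Book the ultra training and order antibodies against citrate synthase and TOM20 (mitochondria), catalase and PMP70 (peroxisomes), LDH (cytosol) and calnexin (ER).

- In week one, gently Dounce four 15 cm dishes on ice in 2 mL of 250 mM sucrose, 10 mM HEPES pH 7.4, 1 mM EDTA and protease inhibitors. Check with trypan blue every ten strokes, stopping around 80% breakage.
- Spin for 10 minutes at 800 g, then spin successive supernatants at 3,000, 5,000, 9,000 and 12,000 g for 10 minutes each and 17,000 g for 20, keeping every pellet. Once trained, add 100,000 g for an hour to get true cytosol. Watch calnexin, as ER can track peroxisomes.
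- In weeks two and three, gently resuspend a fresh single-step 17,000 g pellet, layer it on 10 to 35% iodixanol and start with 100,000 g for two hours. Collect 12 to 15 fractions. Peroxisomes may band below mitochondria or run close to them.
- Separation varies between labs and cell types, so use whichever method splits your markers better. By week six, have three independent runs, with your protein plotted against the markers.

Load equal proportions of each fraction and show the input. Peroxisomes leak, so only call it partly cytosolic if it's more soluble than catalase. Dots plus haze could be real dual localisation, though a C-terminal GFP would mask a peroxisomal signal.

Add proteinase K protection, with and without Triton, to show it's inside, and a knockdown lane to validate the band. If neither method resolves them, try a digitonin titration, which releases cytosol before organelle contents.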